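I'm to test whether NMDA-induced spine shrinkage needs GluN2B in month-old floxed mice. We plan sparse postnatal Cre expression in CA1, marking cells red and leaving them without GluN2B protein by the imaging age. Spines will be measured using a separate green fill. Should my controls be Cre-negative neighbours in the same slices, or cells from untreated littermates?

The familiar objection is that GluN2B knockouts die as newborns, but our deletion is sparse and postnatal.

Could the disabled component still be acting, though? Leftover domains can keep their contacts, as when a non-adhesive cadherin stalls migrating neurons, probably by hoarding partners on its tail. GluN2B inhibited with Ro 25-6981 still binds agonist and drives shrinkage, so a drug test would need a glutamate-site competitor such as conantokin-G.

But that takes a protein, and my red cells will have neither GluN2B's binding site nor its tail. I can read this as an ordinary deletion. I'll use the neighbours, since they share the slice and its NMDA exposure, and compare volumes at 50–60 minutes, paired by animal.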